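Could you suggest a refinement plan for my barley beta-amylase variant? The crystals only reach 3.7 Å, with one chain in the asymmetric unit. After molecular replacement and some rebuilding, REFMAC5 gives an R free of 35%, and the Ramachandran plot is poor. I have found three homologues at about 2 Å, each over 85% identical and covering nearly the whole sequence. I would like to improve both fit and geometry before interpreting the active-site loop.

Start by putting MAKE HYDROGEN NO in every job. Riding hydrogens may seem a harmless way to improve geometry, but at your resolution expect them to raise R free by around half a point. The reason isn't known, and your version may differ, so compare otherwise identical jobs if you need them for clashes. Keep automatic weighting too, as fixing a small weight usually loses ground.

Rank your homologues by global plus local r.m.s.d. to your model, and make ProSMART restraints from the closest. Run 40 cycles without jelly-body restraints, setting EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Then remove those restraints and give the output 20 jelly-body cycles at sigma 0.01. This releases the pull towards the homologue so your data can reshape the model.

Repeat with the other homologues and their combinations, judging both R free and MolProbity percentile. You might gain two or three points, though picking the best run flatters R free slightly. Check the Ramachandran plot and the loop's difference density afterwards.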